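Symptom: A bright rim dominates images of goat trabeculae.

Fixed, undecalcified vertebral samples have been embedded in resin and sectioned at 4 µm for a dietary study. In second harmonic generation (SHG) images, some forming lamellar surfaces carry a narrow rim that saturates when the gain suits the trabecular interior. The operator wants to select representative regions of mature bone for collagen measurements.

Likely cause: The rim is deep unmineralized osteoid. It can give stronger SHG than mature bone despite containing far fewer fibrils. Its collagen molecules appear already ordered, and mineral may dim the bone. Selecting the brightest pixels would therefore sample the wrong tissue.

Remedy: Lower the gain until the rim is unsaturated, and capture rim and interior together. Then map mineral on that exact section by backscattered electron imaging or calcium and phosphorus mapping. The next section cannot reliably locate a band only about 8 µm wide.

Overlay the images using osteocyte lacunae, since the outer edges may not correspond. Provisionally label the bordering, mineral-poor SHG band as deep osteoid, and check with crossed polarizers for birefringence continuous with the lamellae. Place mature bone regions beyond the mineralization gradient, which spans roughly 10 µm.

Verification: At similar lamellar orientation, (rim − background)/(bone − background) should exceed one. Supporting evidence is thin, so check this across your goats. Use transmission electron microscopy for any claim about fibril content.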